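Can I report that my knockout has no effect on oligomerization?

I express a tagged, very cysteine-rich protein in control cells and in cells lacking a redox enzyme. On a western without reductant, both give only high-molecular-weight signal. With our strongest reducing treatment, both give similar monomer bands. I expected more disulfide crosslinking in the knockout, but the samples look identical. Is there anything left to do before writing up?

Best answer: Those lanes cannot settle it. A subunit stays in an oligomer whether one disulfide holds it or several, and complete reduction erases the distinction. Partial reduction should release lightly linked subunits first.

Make reductant-free lysates with N-ethylmaleimide to prevent new disulfides. Split each into SDS buffer with 0, 1, 4, 10 and 30% final β-mercaptoethanol. That series is an untested starting point, but keep the high doses, because the usual "fully reducing" 4% may be only partial for your protein.

Match protein concentration, exposure time and heating, and run the genotypes side by side at each dose. Transfer everything, including the wells, and calculate oligomer/(monomer + dimer + oligomer). Oligomer should fall as monomer rises, and any difference should keep its direction across doses that give a mixture. Pick a dose where the control clearly shows both forms, then repeat with independent lysates.

Report any difference as altered resistance to reductant. It is indirect evidence of crosslinking and does not give the oligomer fraction inside cells.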